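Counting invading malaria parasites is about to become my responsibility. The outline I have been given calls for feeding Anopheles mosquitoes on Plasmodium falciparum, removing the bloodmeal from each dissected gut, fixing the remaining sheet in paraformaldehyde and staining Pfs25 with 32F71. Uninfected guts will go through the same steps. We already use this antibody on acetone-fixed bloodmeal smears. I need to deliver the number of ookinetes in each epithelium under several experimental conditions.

Our success with smears is no guarantee. The antibody works on acetone-fixed homogenate, yet it misses ookinetes in paraformaldehyde-fixed sheets, making even a heavy infection look like none. Blank uninfected guts would tell me nothing about that. The support is narrow, amounting to one sheet protocol with no established cause, so I want to see what ours does.

First I will infect mosquitoes known to be susceptible and stain their guts during invasion, which means 24–32 hours if they are A. stephensi. Their cage mates will give me oocyst counts on day 10. I need to see ookinetes inside the epithelium and none in uninfected guts. If I see nothing but later find many oocysts, the stain has failed. If oocysts are absent too, I must feed again.

A different antibody or fixative might help, but would need that same trial. For now, I will cut whole blood-fed guts into 2 µm serial sections, stain them with Giemsa and search every section, counting each parasite once and noting whether it has entered the epithelium.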